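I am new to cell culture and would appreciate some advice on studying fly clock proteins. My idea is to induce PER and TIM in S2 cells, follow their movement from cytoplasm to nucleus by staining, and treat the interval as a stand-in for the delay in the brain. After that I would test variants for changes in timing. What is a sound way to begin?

Find out whether your cells can import the proteins efficiently. The PER/TIM complex depends on importin α1, and a subline with too little can show a long interval that resembles clock timing and obscures variant effects. In flies, the supply does not seem to limit period.

Your first experiment should therefore have two arms: wild-type PER and TIM plus empty vector, and the same pair plus full-length importin α1 under a constitutive promoter. Blot for endogenous importin α1 as well, since differences between sublines are not firmly established.

Roughly two days after transfection, induce for 30 minutes at 37°C. Collect cells at zero, one, two, three, four, six and eight hours. With the labels hidden, classify at least 100 cells per condition as cytoplasmic, uniform or nuclear.

An earlier rise or higher plateau with importin tells you that transport is holding entry back. Then test all variants in that subline with equal supplementation, alongside unsupplemented wells that may expose mild defects. If entry is already efficient, you may not need the extra plasmid. Either way, conclusions about the brain's delay need confirmation in pacemaker neurons.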